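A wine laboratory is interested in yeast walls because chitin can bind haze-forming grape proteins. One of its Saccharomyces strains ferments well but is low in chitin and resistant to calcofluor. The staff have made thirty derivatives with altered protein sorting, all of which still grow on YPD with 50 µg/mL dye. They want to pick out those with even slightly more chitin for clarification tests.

Begin with what stops growth. Calcofluor binds chitin, and inhibition appears once the resulting stress exceeds what the cell tolerates. Roughly, stress rises with both dose and chitin, while tolerance depends on the cell's other defects.

It follows that a small chitin gain can remain below the threshold on YPD at 50 µg/mL. Raising the dose to 100 µg/mL increases stress on every strain, so a fragile sorting mutant can fail with no gain at all.

The remaining option is to hold the dose and raise chitin production, which synthetic complete medium reportedly does. The dye precipitates in that medium unless it is buffered. Therefore, add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, to 900 mL of sterilized, cooled synthetic complete agar, followed by calcofluor to 50 µg/mL.

Spot tenfold dilutions beside the parent, with and without dye, and score after two and three days at 30°C. Keep derivatives with reproducibly greater dye-dependent inhibition.

This reasoning has only slight support, from one laboratory background. Calibrate the dose using wine strains of known chitin content, and confirm hits by measuring chitin.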